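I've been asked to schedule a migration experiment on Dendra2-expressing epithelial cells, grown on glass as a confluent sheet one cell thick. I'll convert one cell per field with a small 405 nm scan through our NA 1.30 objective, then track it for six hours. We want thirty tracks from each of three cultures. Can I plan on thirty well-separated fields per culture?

That arithmetic holds only if each exposure marks one cell, and I'm aiming a single beam into a crowd. Such a beam acts before and beyond its focus, so it can mark anything responsive along its path. In packed tissue, violet light reddens the cells above and below the target. That's where I'd use simultaneous weak 473 nm and 500-fold stronger 635 nm light, which narrows the zone on an ordinary confocal.

But my sheet is one cell thick. On one side is glass and on the other is medium, and neither contains Dendra2. I'll use 405 nm as planned, draw the scan region inside each cell, and book three sessions of thirty fields.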